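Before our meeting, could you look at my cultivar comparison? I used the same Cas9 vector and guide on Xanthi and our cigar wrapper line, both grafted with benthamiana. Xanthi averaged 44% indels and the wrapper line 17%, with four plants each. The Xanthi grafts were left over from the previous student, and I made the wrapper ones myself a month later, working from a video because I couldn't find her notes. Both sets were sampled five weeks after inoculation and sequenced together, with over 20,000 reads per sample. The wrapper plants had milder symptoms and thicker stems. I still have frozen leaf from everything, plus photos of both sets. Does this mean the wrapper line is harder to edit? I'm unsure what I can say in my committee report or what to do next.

Not yet. The difference in these plants looks real, but cultivar is confounded with who grafted them and when. My first suspicion is that the two sets were grafted opposite ways up, so check the photos for which species is on top. With eggplant mottled dwarf virus (EMDV) vectors, tobacco can edit about three times better as the rootstock than as the scion, probably because it becomes more thoroughly infected. Xanthi rootstocks and wrapper scions could explain both your gap and the milder symptoms.

1. The grafts or growing conditions may have differed in other ways. Compare the photos for union quality, scion size and stock health, and check plant ages and inoculum batches. Thicker stems can make a poorer match with benthamiana, so try younger wrapper plants.
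2. The wrapper line may restrict the vector. Run RT-qPCR for it on the frozen leaf, comparing similar leaf positions. Lower levels would support a delivery problem, though they can't separate technique from cultivar.
3. The target may differ. Check unedited wrapper reads for guide or PAM mismatches in both tobacco gene copies, and redesign the guide if needed. Do this now, since you already have the data.

Then graft six to eight of each cultivar yourself on the same day, with matched stem diameters, one inoculum batch and randomized positions. For EMDV, make tobacco the rootstock and inoculate the healed benthamiana scion. For another vector, try both orientations. If the gap persists between matching grafts, cultivar is the likely explanation. Meanwhile, 17% is worth regenerating from if you screen more shoots, allowing with EMDV for only about half that fraction being edited.

For the committee, show the individual plant values, state each set's graft orientation and write: "Editing was detected in both cultivars, averaging 44% in Xanthi and 17% in the wrapper line (four plants each). Because grafting operator and date also differed, a side-by-side comparison is planned."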